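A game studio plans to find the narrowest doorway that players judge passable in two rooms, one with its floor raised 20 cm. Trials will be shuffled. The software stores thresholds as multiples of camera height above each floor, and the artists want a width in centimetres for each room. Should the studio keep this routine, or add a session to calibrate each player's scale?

Practice effects are the usual concern, but shuffling spreads them over both rooms. More interesting is that a judgment is divided by a calculated quantity. That misleads when the quantity is taken for what people experience: perceived eye level can lie far from the vanishing point and climb with a raised floor, distorting comparisons between ratios.

It may well do so here. However, the artists want centimetres, so each stored ratio will be multiplied by the very number that divided it. A threshold of 70 cm, stored as 0.5 of 140 cm, comes back as 70 cm wherever players feel their eyes to be. Keep the routine, convert each room's thresholds using its own geometric height, and deliver the widths.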